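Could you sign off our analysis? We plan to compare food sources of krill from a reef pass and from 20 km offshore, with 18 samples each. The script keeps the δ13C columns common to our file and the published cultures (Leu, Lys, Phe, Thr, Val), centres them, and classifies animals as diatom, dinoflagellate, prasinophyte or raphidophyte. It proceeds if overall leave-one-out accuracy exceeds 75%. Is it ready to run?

The step that keeps only common columns lets file compatibility choose your predictors. Whenever that happens, the one variable distinguishing two classes can vanish unnoticed, and an average score may stay respectable because the remaining classes are easy.

Your merge discards the cultures' isoleucine. The script could pass its threshold while dividing krill almost arbitrarily between diatoms and prasinophytes, the sources that reef and offshore zooplankton respectively tend to resemble. A real habitat difference would probably be understated.

So it isn't ready. In this library, diatoms and prasinophytes need Ile to separate, although all four groups can manage without Lys. Replace the overall threshold with two cross-validated confusion matrices, one for all six amino acids and one for your five, centring afresh for each. Read the diatom and prasinophyte cells directly, because the overlap has no published error rate. If the pair collapses, obtain Ile for the krill or report one combined source. Should Ile be unobtainable and the habitat contrast essential, skip assignment and compare centred Phe, Thr and Lys between sites.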